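A hasty observer, seeing few fluorescent cells in a chemically cleared rice leaf, would conclude that few express the reporter. Yet brief fixation followed by clearing can erase signal that was present in life, possibly because the fixative penetrates poorly. The tissue becomes easier to see into, with less left to see.

Likewise, a membrane-associated protein can seem to move inward as Toxoplasma cysts age, when detergent added to admit antibodies has extracted it from the rims of older cysts. The mechanisms may differ, but in each case a preparation that improves access manufactures an absence.

**Worked case**

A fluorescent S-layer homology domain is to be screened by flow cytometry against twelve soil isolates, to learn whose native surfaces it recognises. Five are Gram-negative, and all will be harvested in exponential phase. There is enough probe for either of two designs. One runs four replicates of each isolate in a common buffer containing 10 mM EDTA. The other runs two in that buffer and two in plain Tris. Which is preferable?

The first design observes every specimen only after its exterior has been altered. Anything lost in that alteration is lost from all replicates alike, so their agreement offers no protection.

Like the detergent and the clearing solution, EDTA opens a way inward. The outer membrane and S-layer correspond to the cyst's rim, being both barrier and possible site of the target. Under the microscope, EDTA can abolish this kind of labelling in Gram-negative and Gram-positive species, probably by removing ligands. The same should be suspected in cytometry, where it would make the range look too narrow.

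Choose the second design, because no isolate, however unlikely a binder, can be called negative until tested untreated. Begin with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with and without EDTA, for one hour at 37°C, then wash twice. Include the tag alone, and confirm microscopically that signal comes from intact cells. Take the native range from the plain Tris samples, and reserve "no detectable binding" for isolates dark in both buffers.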